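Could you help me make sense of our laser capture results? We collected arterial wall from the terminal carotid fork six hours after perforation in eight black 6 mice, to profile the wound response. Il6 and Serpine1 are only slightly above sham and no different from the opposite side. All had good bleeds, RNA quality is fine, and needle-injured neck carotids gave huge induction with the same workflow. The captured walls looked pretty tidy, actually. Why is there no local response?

You probably captured wall that wasn't wounded. In black 6 mice the filament usually seems to exit short of the fork, just inside the skull, probably because it fails to follow a sharp bend in the carotid. Tidy walls and a small, equal rise on both sides fit a general response to SAH, and your needle controls show that the workflow can detect a wound. At six hours, I'd expect a real puncture to show broken elastic lamina, attached thrombus and some neutrophils.

These are the explanations I'd consider, likeliest first:

- The hole was proximal to your captures. Search the intracranial carotid from the carotid canal onward, and continue along the ACA, since the site varies. The injured piece may also have stayed on the skull base when you lifted the brain.
- The hole was at the fork, but was skipped or diluted. It spans few sections, and choosing well-preserved wall selects against it. Section serially and include the ragged edges and adventitia.
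- Intracranial wall responds more weakly or on a different schedule than neck carotid. I'd only pursue a time course, say 2, 6 and 24 hours, if a verified wound is also quiet.

The quickest check is to review your capture images and stain leftover adjacent sections with H&E and an elastin stain, adding CD41 or fibrin if you can. A breach beside your captures points to dilution, while intact wall throughout points to another site.

Before repeating, map the injury in two or three mice from the same operator, strain and filament type. Fix in situ, decalcify in EDTA and section the whole route. Then use fresh frozen tissue for RNA, cutting the carotid flush with the canal's inner opening under direct vision so you keep the likeliest site. Section from that end, staining every fifth section or so as a guide, and capture within about 200 micrometers of the breach, plus distant and contralateral wall. If the wound is too small to capture, RNAscope for both genes will show any focal induction.

Keep the existing data, but describe them as the arterial response to SAH.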